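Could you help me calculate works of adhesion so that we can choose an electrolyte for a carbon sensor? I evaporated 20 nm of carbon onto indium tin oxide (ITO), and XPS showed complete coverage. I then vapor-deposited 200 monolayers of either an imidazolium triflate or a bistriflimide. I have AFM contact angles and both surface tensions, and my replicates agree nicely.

First establish that the carbon survived. These liquids can displace it by 100–200 monolayers, which neither prior XPS nor agreeing replicates would reveal. Search between droplets by SEM at 20,000–100,000× for ITO grains, and check suspect patches for AFM steps near 20 nm. Exposed ITO probably lowers the apparent adhesion, by an unknown amount, so your ranking could be wrong. If you find damage, repeat at 25, 50 and 100 monolayers and select a dose both coatings survive. Only then calculate W = γ(1 + cos θ) from each surface tension γ and angle θ.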